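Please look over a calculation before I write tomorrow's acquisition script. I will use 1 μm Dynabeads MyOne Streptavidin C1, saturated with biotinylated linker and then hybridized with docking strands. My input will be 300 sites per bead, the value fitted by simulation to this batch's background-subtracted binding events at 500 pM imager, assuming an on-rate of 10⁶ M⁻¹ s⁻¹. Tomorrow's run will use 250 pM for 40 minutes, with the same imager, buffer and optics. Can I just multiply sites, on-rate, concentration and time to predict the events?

Yes, you can. That multiplication goes wrong on these beads when the site number comes from nominal capacity. For C1 beads saturated with linker and then hybridized, DNA-PAINT, the counting of sites from brief imager binding, returns about a thousandth of that capacity.

Your 300 comes from binding events on the very batch you will image, so any shortfall is already included. Counts fitted by simulation on these beads also stay consistent across imager concentrations, which is the change you are making.

The prediction doesn't require 300 to be the true number of strands. If binding is slower than you assumed, or some events are missed, the fitted count has absorbed that effect. Using the same on-rate and setup carries it into the forecast correctly.

The calculation is 300 × 10⁶ M⁻¹ s⁻¹ × 2.5 × 10⁻¹⁰ M × 2,400 s, which gives about 180 events per bead above background. Record the input as 300 origami-equivalent accessible sites, meaning sites counted at the standard DNA origami on-rate, and write the script for 180 events.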